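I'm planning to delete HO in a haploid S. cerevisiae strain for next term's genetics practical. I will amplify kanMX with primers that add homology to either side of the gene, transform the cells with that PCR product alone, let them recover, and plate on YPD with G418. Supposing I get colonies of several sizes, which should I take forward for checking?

Take the well-grown ones. Large colonies are poor candidates when a centromeric plasmid drives SpCas9 and its guide from two GAL1 promoters, because recombination between those promoters removes Cas9 and preserves the marker. You are transforming only a PCR product, so there is no nuclease cassette to lose, and your selection is for the integrated DNA itself. Tiny colonies on G418 are often just background.

Restreak about eight robust colonies on G418, check both integration junctions by PCR, and keep clones that have both junctions and lack the HO coding region.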